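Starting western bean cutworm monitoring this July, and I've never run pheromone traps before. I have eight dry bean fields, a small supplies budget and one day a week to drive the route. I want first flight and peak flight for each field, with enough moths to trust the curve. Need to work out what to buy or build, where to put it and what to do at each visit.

Buy eight green universal bucket traps, eight insecticidal kill strips and about 24 western bean cutworm lures from one supplier. Buckets suit a weekly route because they can't dry out, and one per field usually gives a usable curve. Get them out by mid to late June, or immediately if that has passed, since you need an empty check or two to establish first flight.

Hang each about four feet high on a stake at the field edge, where the prevailing wind carries the scent over the crop. Choose a spot beside lush vegetation, away from lights and dusty roads. Keep spare lures frozen and handle them with gloves.

At each visit, empty the trap, record the date and count, including zeros, and clear any weeds. Look for a cream stripe along the forewing's leading edge, with a round spot and a boomerang mark beside it. Change lures every four weeks and continue through August.

Plot moths per night, which corrects for late visits. You'll place first and peak flight to about a week, and can pool neighboring fields if catches are thin. Scout for pod feeding 10 to 21 days after the peak.

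If money is too tight, cut side windows in gallon milk jugs, hang the lure under the cap, and add two inches of soapy 4:1 water and propylene glycol. They need refilling weekly.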